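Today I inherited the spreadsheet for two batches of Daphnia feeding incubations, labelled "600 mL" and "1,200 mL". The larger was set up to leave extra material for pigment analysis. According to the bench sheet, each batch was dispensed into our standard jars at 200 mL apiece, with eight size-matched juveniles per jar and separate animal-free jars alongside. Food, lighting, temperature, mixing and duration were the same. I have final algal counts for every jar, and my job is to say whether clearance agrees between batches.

Most people would calculate clearance jar by jar and compare the batches directly, and that is right here.

I would hesitate if doubling the volume had meant filling vessels deeper or using wider ones. Deepening lowers cladoceran clearance, whereas widening generally raises it, probably through changes in swimming. Neither good oxygen nor animal-free controls would remove that effect, and I would need to match water depth divided by diameter.

However, those labels only describe how much suspension was dispensed. Every animal fed in 200 mL in a standard jar, so depth and diameter never changed. The bigger batch simply filled six jars instead of three.

For each jar, I'll take 200 × ln(Cc/Cg)/(8t), where Cc is the mean final control density for its batch, Cg is its own final density, and t is hours of feeding. That gives millilitres per animal per hour. Then I'll report the difference between batch means with a confidence interval, treating jars as replicates. No adjustment for geometry is called for.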